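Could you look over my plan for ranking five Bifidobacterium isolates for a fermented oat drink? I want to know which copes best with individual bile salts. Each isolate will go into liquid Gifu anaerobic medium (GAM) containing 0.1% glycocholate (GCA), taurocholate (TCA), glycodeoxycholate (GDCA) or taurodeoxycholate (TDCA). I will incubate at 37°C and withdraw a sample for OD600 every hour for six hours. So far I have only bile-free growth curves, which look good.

Halve the GDCA to 0.05%. At 0.1%, GAM cultures containing it can slowly set solid, leaving you nothing to pipette at the later time points. The lower dose should last the six hours. Keep GCA, TCA and TDCA at 0.1%. Although TDCA is also a deoxycholate conjugate, it remains usable at that level.

The evidence for this setting is thin, so rehearse with your isolates and your batch of broth. Incubate inoculated and sterile tubes of every condition for six hours, tilting and pipetting them hourly. If any thickens, reduce its concentration and try again. Discard readings from thickened tubes, because neither blank subtraction nor plating repairs an unrepresentative sample.

For the ranking, subtract the matching blanks and calculate 100 × treated OD600 / bile-free OD600 for each isolate at each hour. This measures relative turbidity, so any claim of killing needs colony counts.

You can compare isolates within each salt using these doses. To compare the salts themselves, add a series with all four at about 1 mM.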